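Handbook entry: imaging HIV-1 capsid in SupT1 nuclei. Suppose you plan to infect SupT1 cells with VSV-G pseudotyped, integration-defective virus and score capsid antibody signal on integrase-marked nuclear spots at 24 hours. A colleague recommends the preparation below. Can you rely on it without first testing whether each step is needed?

Yes. In this system, antibodies reach nuclear capsid efficiently only after both PF74 and methanol, whereas HeLa-derived cells need just one.

1. Add 15 µM PF74 at 22 hours for 2 hours, so that unmasking follows nuclear entry.
2. Fix, permeabilize and give 10 minutes of ice-cold methanol, because the drug alone leaves staining weak.
3. Keep the routine DMSO comparison of spots per nucleus, since losses could bias scoring.
4. Assess location, capsid integrity and DNA exposure without PF74, which can change them.

Adopt both treatments without retesting each separately.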